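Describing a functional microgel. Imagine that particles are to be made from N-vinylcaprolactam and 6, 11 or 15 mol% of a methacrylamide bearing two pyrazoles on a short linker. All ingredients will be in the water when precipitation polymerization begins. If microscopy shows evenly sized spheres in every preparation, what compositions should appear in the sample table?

Report measured compositions. This reaction puts more methacrylamide into particles than the feed specifies, and at 15 mol% even perfect spheres can be pure comonomer, unresponsive to heat.

Starting with the highest loading, weigh dialyzed, dried particles and record proton NMR in deuterated chloroform against a known amount of benzyl benzoate. Integrals per proton give the comonomer-to-standard mole ratio. Subtract the comonomer's mass from the sample's to estimate N-vinylcaprolactam.

Lower feed or delayed addition only lessens the excess. Where you find one, substitute the long-spacer methacrylate BPMA-L, whose content equals its feed at 5–15 mol%.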